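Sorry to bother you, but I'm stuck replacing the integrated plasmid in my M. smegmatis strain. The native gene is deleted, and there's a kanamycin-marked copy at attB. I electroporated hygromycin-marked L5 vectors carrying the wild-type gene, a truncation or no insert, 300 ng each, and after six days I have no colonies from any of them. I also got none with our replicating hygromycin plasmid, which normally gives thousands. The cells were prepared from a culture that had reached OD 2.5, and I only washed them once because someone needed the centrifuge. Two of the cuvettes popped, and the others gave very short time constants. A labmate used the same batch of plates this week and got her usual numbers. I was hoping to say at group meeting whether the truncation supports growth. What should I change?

The cell prep is almost certainly the problem. One wash leaves enough salt to cause arcing and short time constants, and cells at OD 2.5 transform poorly anyway. Since the replicating control failed too, this says nothing about your truncation yet.

I'd make fresh cells:

- Grow 100 ml in 7H9 with Tween to OD 0.6 to 0.8, then chill on ice for about an hour.
- Wash three or four times in ice-cold 10% glycerol, starting with the full culture volume, and resuspend in 1 to 2 ml. Book the centrifuge for 90 minutes.
- Pulse an aliquot without DNA first. In a 2 mm cuvette at 2.5 kV, 25 µF and 1000 ohms, expect roughly 15 to 25 ms (4.5 to 5 ms at 200 ohms). If it's much shorter, wash again.
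- Use 300 ng DNA in under 5 µl per 100 to 200 µl cells. If only the DNA samples arc, desalt them.
- Recover for three to four hours at 37 °C, then plate on hygromycin alone. Kanamycin would select for keeping the copy you want to lose.

Run the same four plasmids and expect colonies in three to five days. Patch 20 to 50 from each L5 transformation onto hygromycin and kanamycin separately, then confirm by PCR that the kanamycin-sensitive truncation and empty-vector ones have lost the full-length gene.

If the gene is essential, wild type should give many true swaps and the empty vector essentially none. Verified truncation swaps then mean it supports growth, while a result like the empty vector suggests it doesn't, though check the protein is made. Keep all the plates for ten days to catch slow growers. If the empty vector swaps in as readily as wild type, the gene is dispensable on that medium, even if deleting it originally took a second copy, so colonies alone won't show that the truncation works. If only the replicating plasmid gives colonies, check that your L5 vectors carry the integrase.

Allow about two weeks. If group meeting comes sooner, just say that the transformation control failed, you know the likely reason, and the truncation is still untested.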